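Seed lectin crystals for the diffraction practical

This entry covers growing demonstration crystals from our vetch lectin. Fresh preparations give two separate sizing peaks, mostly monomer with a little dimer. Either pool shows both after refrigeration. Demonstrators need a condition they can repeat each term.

The natural move is to combine the pools, but possibly only one crystallizes, and only when fresh.

1. Screen half the batch as separate peaks now. Refrigerate half at several mg/mL, because dimer may become dominant.
2. Measure dimer's share of peak area daily for at least three days, since conversion is slow. Stop if protein deteriorates.
3. At the plateau, reseparate and set trays immediately, before the pools drift.
4. Screen both species identically, because evidence is thin and either could win.
5. Flash-freeze spare fractions at once to limit re-equilibration.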